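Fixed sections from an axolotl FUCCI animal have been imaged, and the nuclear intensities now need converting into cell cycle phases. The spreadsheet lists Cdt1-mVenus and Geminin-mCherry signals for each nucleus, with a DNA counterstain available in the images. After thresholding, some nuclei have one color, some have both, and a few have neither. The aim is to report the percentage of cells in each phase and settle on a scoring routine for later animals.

Cells with this reporter show both colors twice in each cycle. The first overlap comes at G1/S. The second begins when the Cdt1 probe returns before division and lasts through mitosis. Calling all such nuclei G1/S inflates that category by however many are at G2/M. Not all labs find the same behavior, so test it by following live cells around a full cycle, especially with a new construct or species.

For existing images, pick out mitoses by their condensed chromatin first. Then record mVenus alone as G0/G1, mCherry alone as S/G2, and both together as "G1/S or G2/M." Leave colorless nuclei unassigned, and look for silencing or lost signal if there are many.

To resolve the ambiguous class, prepare new animals as follows.

1. Supply EdU over a long interval that finishes at fixation. A short one fails because G1/S cells have not detectably started copying DNA and G2/M cells have already stopped.

2. Make the interval longer than G2 plus M, so that cells now near division were exposed during S phase. In spinal cord, that means more than about 9 hours. Keep it too short for their labeled daughters to arrive at G1/S.

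3. Inspect the internal controls before scoring. Expect EdU in mitoses and most mCherry-only nuclei, and in almost no mVenus-only nuclei. Blank mitoses mean you should label for longer. Widespread signal in mVenus-only nuclei means you should label for less time.

4. Assign double-positive nuclei to G1/S when EdU is absent and to G2/M when it is present.

5. Calculate the G1/S fraction as D × U, where D is the double-positive fraction and U is the unlabeled share of those nuclei.

Determine U for each tissue and condition, since little is known about it outside regenerating spinal cord. If you also want to assess synchrony, collect a time course, because one fraction establishes neither synchrony nor proliferation rate.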